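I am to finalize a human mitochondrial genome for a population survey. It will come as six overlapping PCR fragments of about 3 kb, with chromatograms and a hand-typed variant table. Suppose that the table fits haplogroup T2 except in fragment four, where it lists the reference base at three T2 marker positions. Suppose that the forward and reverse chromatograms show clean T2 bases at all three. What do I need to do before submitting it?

A single fragment that disagrees with the haplogroup makes me think about where each PCR product came from. Such a fragment is usually wrong, but it can be the only one that matches the stock DNA, and then repeating it gives false reassurance about the other five. If the reads themselves pointed to two lineages, I would retest that fragment and an informative stretch of the majority from stock, and resequence everything if the majority failed.

Here, though, the chromatograms show T2 bases on both strands. Fragment four agrees with the other five, and the conflict exists only in the table. It doesn't matter whether someone skipped rows or copied the wrong column, because the same correction follows. There is no second lineage in the reads to investigate, so I can handle this as ordinary proofreading.

First, I'll confirm that the chromatogram files carry this sample's identifier and that I am numbering positions against the same reference as the table.

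Second, I'll enter the three bases as the traces show them. The authority for each edit is the read itself, since I would never fill in a base merely because the haplogroup predicts it.

Third, I'll compare the remaining table entries with the traces, because a table with three slips could contain another.

Fourth, I'll make sure the consensus sequence contains the correct bases, and regenerate it if it was built from the table.

Fifth, I'll rerun the haplogroup assignment on the corrected record to confirm that the three conflicts have gone.

Last, I'll log the old entries, the new entries and the supporting file names so that anyone can follow the changes.

None of this calls for new PCR or any of the stock DNA. I'll correct the record and submit the genome as T2.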